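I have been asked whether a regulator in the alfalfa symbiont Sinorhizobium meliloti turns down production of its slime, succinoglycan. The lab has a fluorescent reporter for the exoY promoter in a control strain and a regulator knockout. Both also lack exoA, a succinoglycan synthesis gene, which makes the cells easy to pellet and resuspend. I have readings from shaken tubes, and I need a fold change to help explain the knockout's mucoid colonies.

Sharing the exoA deletion cancels its influence only if it does not interact with the regulator knockout. Blocking polysaccharide synthesis can make almost no effect look like twofold. That evidence comes from one promoter in another species, so I need to check here.

I will put the same single-copy reporter into wild type and knockout with all exo genes intact, grow them on the agar where they look mucoid, and report their ratio of fluorescence per biomass. The exoA pair will grow alongside, purely to test whether the ratio depends on background.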